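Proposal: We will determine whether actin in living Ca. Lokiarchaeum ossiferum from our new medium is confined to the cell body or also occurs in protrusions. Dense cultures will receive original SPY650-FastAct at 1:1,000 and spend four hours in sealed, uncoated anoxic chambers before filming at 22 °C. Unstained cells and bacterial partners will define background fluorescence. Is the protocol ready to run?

Review: A probe developed for eukaryotes is being applied to a divergent protein, which it could miss or disturb. SiR-actin and FastAct_X do barely stain this organism, probably because they bind poorly, but you have the probe and conditions that work.

FastAct also appears to halve protrusion growth speed, and it may well do so in your chambers. That would mislead anyone reporting native rates, which must come from unstained cells. Your question, however, is only about location. A labelled protrusion contains actin whether it extends at full speed or at half speed. Run the protocol as written, and report where the signal exceeds background.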